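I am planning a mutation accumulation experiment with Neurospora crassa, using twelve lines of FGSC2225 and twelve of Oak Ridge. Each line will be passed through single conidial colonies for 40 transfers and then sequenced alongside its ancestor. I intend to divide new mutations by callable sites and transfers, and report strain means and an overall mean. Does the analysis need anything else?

I should count each line's mutations against its own ancestor and normalise as planned. FGSC2225 would need special handling in a rate measured across a cross, where its genome undergoes very little repeat-induced point mutation and averaging roughly halves a proficient partner's rate. My lines pass only through conidia, however, and that process is confined to the sexual cycle. Neither strain's competence for it bears on these counts, so test crosses would add nothing. I will keep all 24 lines and report the strain means and the overall mean.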